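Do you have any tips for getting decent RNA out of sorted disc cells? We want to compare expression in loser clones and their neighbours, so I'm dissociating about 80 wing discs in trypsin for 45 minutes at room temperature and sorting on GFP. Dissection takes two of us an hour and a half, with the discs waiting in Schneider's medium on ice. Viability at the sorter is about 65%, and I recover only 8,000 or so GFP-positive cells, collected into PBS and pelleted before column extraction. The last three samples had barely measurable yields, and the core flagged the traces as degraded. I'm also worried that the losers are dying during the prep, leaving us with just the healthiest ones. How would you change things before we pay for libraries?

I'd first sort straight into lysis buffer, because pelleting 8,000 fragile cells from PBS can lose most of them. Then shorten the prep, since 65% viability suggests damage before sorting.

- Collect into 350 µl of RLT Plus with beta-mercaptoethanol, keeping the sorted volume small, or use TRIzol LS for larger volumes. Mix and freeze immediately, then use a micro column and elute in about 12 µl.
- Dissect in batches of 20 to 30 minutes, pooling lysates later.
- Compare 10, 20 and 30 minutes in TrypLE with gentle trituration, then quench and filter. Try collagenase if viability stays poor.
- Use a 100 µm nozzle and a viability dye, collecting neighbours from the same tube.

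Ask to see the traces, too. Drosophila 28S rRNA splits into two pieces that run near 18S, so intact RNA can be flagged as degraded. Sharp peaks are reassuring, whereas a low smear is real degradation. Expect only nanograms, requiring a Pico chip and a low-input library kit.

Losing the sickest losers is plausible. Compare the GFP fraction in intact discs, the fresh suspension and the live gate, alongside neutral clones. If losers drop out, harvest sooner after induction.

Before paying, run one pilot alongside a few directly lysed discs. If both are degraded, suspect the extraction.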